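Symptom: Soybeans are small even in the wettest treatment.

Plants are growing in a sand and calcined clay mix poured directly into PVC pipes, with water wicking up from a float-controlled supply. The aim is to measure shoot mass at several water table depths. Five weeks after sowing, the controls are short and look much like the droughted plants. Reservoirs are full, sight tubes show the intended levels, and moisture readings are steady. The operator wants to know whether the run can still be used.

**Suspect the bare pipe first.** Without a polyethylene sleeve, soybean in these columns can grow stunted and shallow-rooted. Sleeves are often left out of shoot-only work because they seem to be just a tool for extracting roots. Steady moisture readings do not rule this problem out.

**Work through these steps.**

1. Empty a few control columns and record how deep the roots reach. Shallow roots fit this explanation, although they do not prove it.
2. Rebuild with polyethylene tubing inside every rooting pipe. Include the borders, because undersized border plants shade their neighbors less.
3. Keep the bottom of each sleeve open so the mix rests on the mesh over the wet bed. Tap the pipe while filling.
4. Set the water table 2 cm below the mesh, saturate from above, and let the column drain until readings stabilize, about four days. Resow, cap until emergence, and mulch with 1 cm of gravel.
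5. Keep several extra pipes bare, and compare their shoot mass and rooting depth with those of lined neighbors. This check is worthwhile because the evidence comes from a single soybean system. Chemicals from PVC and altered water flow along the wall are only guesses at the cause.
6. Take some lined plants through to maturity before committing to another full experiment. Necrotic leaf spots or early deaths point toward the clay, however well it wicks. Try another product in the same way.
7. If plants remain small with sleeves and a sound clay, measure moisture near the surface. The top of a 50-cm column may hold only about 20% water by volume, and a shorter column may help.

**Do not read the present run as drought tolerance.** The treatments may look alike because the controls were held back. There is no known correction factor, so repeat the run once controls grow normally.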